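Feeding concentrated sugar to an intact plant

In intact rose plants, sugar solutions of 300 mM or more crystallize along a cotton wick threaded through the stem, even when the wick is protected from drying. Evaporation concentrates the solution until crystals form. Wick feeding could therefore deliver less than you intend and make a negative result hard to interpret, although how much delivery falls, if at all, isn't established.

For 300–800 mM sucrose, avoid the wick by feeding through the rachis, the central stalk of a compound leaf. This costs part of the leaf but is workable: sucrose supplied at 600 mM reaches the stem. Whether it delivers more than a wick at the same concentration isn't established.

Support a 1.5 mL reservoir of solution beside the leaf at your target node. Remove all leaflets except the two nearest the stem, and immediately immerse the cut rachis tip. Refill as needed to keep it submerged. For a two-week treatment, cut off another 0.5 cm after one week and reimmerse the tip. Give each route its own mannitol control. Using 100 mM by wick and 300 mM by rachis is workable, though these don't match every sugar dose osmotically.

Before trusting a negative result, confirm delivery. Supply about 3% of the sucrose as ¹³C-sucrose, and compare stem enrichment on days four and eight with that of plants fed water by the same route. To show import into buds, sample them too. Delivery doesn't guarantee a response: under low light, sucrose reaches the stem by either route without releasing buds.

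The crystallization applies to sucrose and glucose in the rose cultivar 'Radrazz' at about 18°C and 70% humidity. What happens between 200 and 300 mM sucrose, or with other species, humidities or tighter seals, isn't established, so don't treat 300 mM as a general threshold.

If you prefer wicks or work in another system, check first. Wick-feed a few plants your intended solution for the planned duration, with 200 mM sucrose wicks as controls. Then uncover each wick and inspect its whole length. This shows whether crystals form, but not why or how much sugar arrives. If they form, use the rachis. Otherwise, keep the wick. Either way, confirm delivery before trusting a negative result.

Protected wicks remain suitable under similar conditions for 50–200 mM sucrose and for dilute hormones, such as benzylaminopurine or abscisic acid. Keep the wick for those, and use the rachis at 300 mM and above unless your own wicks pass the check.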